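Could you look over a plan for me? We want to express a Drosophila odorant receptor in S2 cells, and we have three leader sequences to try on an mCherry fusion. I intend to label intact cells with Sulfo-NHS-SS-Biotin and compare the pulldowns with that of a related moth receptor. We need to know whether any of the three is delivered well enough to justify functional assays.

Normally you would reject constructs with faint bands, but labeling depends on reactive lysines as well as delivery. Fyn-tagged mouse TMC1 reaches the surface of PIEZO1-knockout HEK293T cells yet labels weakly, while the human version labels well. I can't say that this carries over to insect receptors, so check directly.

Look for free extracellular lysines in your receptor's predicted structure, and label a version of that fly receptor known to reach the surface, if you have one. Most importantly, label and image all three beside a retained version, quantifying confocal Manders overlap with a plasma membrane marker. Confirm by blotting isolated plasma membranes for an increase over that control.

Why might a surface protein escape labeling? For mouse TMC1, one guess from structure predictions is that six lysines sit too near the membrane and a salt bridge blocks the seventh.

Stay with biotinylation if it clearly distinguishes construct from control, and suspect delivery if imaging also fails. Keep any construct that passes only by imaging while you fractionate, staining an external epitope on intact cells before claiming insertion.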